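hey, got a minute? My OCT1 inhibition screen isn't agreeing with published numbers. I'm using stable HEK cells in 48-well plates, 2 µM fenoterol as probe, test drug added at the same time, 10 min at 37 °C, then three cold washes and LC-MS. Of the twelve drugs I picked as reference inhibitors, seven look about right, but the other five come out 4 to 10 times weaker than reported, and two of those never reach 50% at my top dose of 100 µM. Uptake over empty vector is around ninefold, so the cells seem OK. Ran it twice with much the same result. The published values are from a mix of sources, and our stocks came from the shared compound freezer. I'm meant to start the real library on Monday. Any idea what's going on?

My best bet is the lack of preincubation, since some OCT1 inhibitors become much more potent given time to enter cells. Next is probe dependence, as IC50s measured with metformin, MPP+ or ASP+ needn't match fenoterol's. Third is degraded or precipitated stock. Ninefold uptake and seven matches suggest the cells are fine.

Check the five papers' probes and preincubation times, then test old and fresh stocks near the published IC50s, with and without 30 minutes' preincubation. Include one well-behaved inhibitor, and measure the dosing solutions by LC-MS to catch losses.

Also check linearity, because 10 minutes may be long enough to blunt inhibition. I'd try 2 minutes and subtract empty-vector uptake. If any stay weak and are OCT1 substrates themselves, they might also be slowing fenoterol's exit, masking inhibition. To check, wash out preloaded cells with and without the drug.

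For Monday, adopt whichever change helps. If none does, try the published probe. Agreement there means you can proceed, reporting your values as fenoterol-specific.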